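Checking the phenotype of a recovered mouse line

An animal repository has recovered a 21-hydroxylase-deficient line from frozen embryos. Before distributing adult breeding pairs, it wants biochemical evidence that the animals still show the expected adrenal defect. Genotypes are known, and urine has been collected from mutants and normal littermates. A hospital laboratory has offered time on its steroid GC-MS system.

The analyte to request for both sexes is tetrahydroprogesterone bearing three extra hydroxyls, provisionally at carbons 6, 11 and 16. Lacking adrenal CYP17A1, affected mice accumulate progesterone and hydroxylate it beyond what hospital panels anticipate. Tetrahydrocorticosterone is informative only for females, as even normal males lack detectable amounts.

Compare full scans between genotypes within each sex, seeking the calculated methyloxime-trimethylsilyl ions at m/z 683, 652 and 562. Exclude isomeric tetrahydrocortisol by retention index and complete spectrum. Because the evidence rests on a single line, confirm the marker locally against plasma progesterone.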